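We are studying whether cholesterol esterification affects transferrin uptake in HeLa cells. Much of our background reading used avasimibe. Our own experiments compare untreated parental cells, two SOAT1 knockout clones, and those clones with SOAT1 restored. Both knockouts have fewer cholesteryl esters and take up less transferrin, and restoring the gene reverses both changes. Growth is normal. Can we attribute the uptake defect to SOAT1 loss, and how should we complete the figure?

Yes, your design supports that attribution. Falling esters can mislead when avasimibe is used to lower them, because the drug can also suppress glucosylceramide synthase and so alter membrane sphingolipids. Your cells never received it. You removed SOAT1 genetically and reversed the phenotype by putting it back, so there is no second drug target to untangle.

Finish this as an ordinary knockout and rescue experiment. Show SOAT1 protein by immunoblot in every line, and check that the restored level is reasonably close to the parental one. Present cholesteryl esters and free cholesterol per milligram of protein.

For uptake, run a short time course with fluorescent transferrin and remove surface label with an acid wash. Divide the internal signal by surface binding measured on ice in parallel wells, which distinguishes slower internalisation from having fewer receptors. Repeat on separate days, treat each day as a replicate, and plot each clone beside its rescue.

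You can then report that SOAT1 is needed for normal transferrin uptake in these cells.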